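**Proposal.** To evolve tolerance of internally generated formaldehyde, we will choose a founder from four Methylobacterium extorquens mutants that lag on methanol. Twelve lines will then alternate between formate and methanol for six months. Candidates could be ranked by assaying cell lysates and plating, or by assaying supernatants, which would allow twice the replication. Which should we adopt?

**Review.** The options sample different sides of the cell envelope. An abundance outside can mean either overflow or weak retention, so it need not indicate stress within.

Ranking by supernatant could hand you a founder that wastes formaldehyde without accumulating it. Six months of selection might then improve carbon retention, which you would misread as tolerance.

Take the lysate route. Lagging mutants of this organism can release several times the normal amount despite an ordinary internal pool and stable survival. Start candidates and wild type near OD600 0.2, and collect 5 mL pellets every two to three hours. Remove all medium, bead-beat, assay with Purpald, and correct for total cell volume. Plate at the same times, and found the lines from a mutant in which internal excess coincides with a drop in viable cells.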